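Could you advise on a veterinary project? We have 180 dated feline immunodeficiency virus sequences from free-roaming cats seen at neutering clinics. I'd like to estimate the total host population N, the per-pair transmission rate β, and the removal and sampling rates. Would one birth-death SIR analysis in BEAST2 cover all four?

Estimate N and β by approximate Bayesian computation with a tree-shape kernel, which simulates trees and favors parameters whose trees resemble your dated phylogeny. In idealized epidemic simulations, even converged runs of BEAST2 v2.1.3 with default priors put N about fivefold high and β typically tenfold low.

Findings vary among labs, and your cats may behave differently from those simulations, so test your version and priors on several alignments simulated to resemble yours with known values. Give intervals for the tree-shape estimates, and keep BEAST2 for the removal and sampling rates.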